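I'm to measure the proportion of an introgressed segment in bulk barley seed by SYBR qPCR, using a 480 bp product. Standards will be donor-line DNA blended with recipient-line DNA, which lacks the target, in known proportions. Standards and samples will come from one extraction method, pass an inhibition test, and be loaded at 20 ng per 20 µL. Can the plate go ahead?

Inhibitors from seed are the familiar worry, but every preparation must pass a test for them.

I am reading unknowns against a dilution series, which misleads when dilution also strips away background that affects the response. With long SYBR products, standards containing hardly any DNA can amplify poorly and inflate estimates, which calls for about 0.05 ng/µL of carrier in the whole mix and a comparison of per-well efficiencies.

That requires some wells to be short of DNA, and none of my standards or samples will be. Only the target's share falls along the series, while total DNA stays at 1 ng/µL. I'll run the plate as written, with the ordinary mix, blanks and melt curves.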